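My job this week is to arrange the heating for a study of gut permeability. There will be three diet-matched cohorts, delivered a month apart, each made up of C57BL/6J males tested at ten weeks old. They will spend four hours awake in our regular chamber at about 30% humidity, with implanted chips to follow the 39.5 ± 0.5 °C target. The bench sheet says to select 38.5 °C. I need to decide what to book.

Every cohort has the same strain, sex and age: young adult C57BL/6J males, for which 38.5 °C at this humidity produces about 39.5 °C under the skin. I would arrange a cooler trial run if an unfamiliar strain were coming, since C58/J, for example, needs air about 5 °C lower. These deliveries bring no such change, and the chamber is our regular one. I will book all three cohorts at 38.5 °C, read their chips every 20 minutes and apply the normal veterinary removal limit.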